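The R509H mutation sits where two BRAF kinase molecules touch, and is used to ask whether a drug's effects require pairing. It also weakens the binding of some drugs, probably through coupled shape changes, so a lost response exaggerates the need for pairing.

In leaves, silencing the co-receptor BAK1 reduces signalling by the overexpressed immune receptor SOBIR1. It also leaves less SOBIR1, possibly because the partner stabilises it, so receptor shortage can pass for failed signalling. Both interventions remove more than they are credited with.

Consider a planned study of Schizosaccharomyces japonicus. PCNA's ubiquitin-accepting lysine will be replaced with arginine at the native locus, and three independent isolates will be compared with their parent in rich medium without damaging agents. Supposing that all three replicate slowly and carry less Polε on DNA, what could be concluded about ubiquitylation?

All three isolates share one alteration, so they also share any collateral damage. Ubiquitylation is the intended loss, like pairing or signalling, while clamp performance goes unmeasured, like drug binding or receptor supply. Ubiquitylation could thus look too important.

Conclude only that the allele impairs replication. In S. pombe, K164R can cause both defects although deleting the ubiquitin ligase Rad18 reproduces neither, probably because the substituted PCNA works poorly. Reports conflict, and in S. japonicus this is only a suspicion. To settle it, add the ligase deletion, the double mutant and a SUMO ligase deletion. Assign to ubiquitylation whatever the substitution and Rad18 loss share without worsening in combination, and examine Rad18-deficient cells for late-region delays and single-stranded gaps.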